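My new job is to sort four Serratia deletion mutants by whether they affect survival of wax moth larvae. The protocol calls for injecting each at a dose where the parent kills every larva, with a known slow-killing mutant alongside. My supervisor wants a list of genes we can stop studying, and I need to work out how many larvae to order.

The negative results will drive the decision, so I need to know what an overlap would mean. In fruit flies, an injected Providencia alcalifaciens mutant can be indistinguishable from its parent at about 30 viable cells and still kill more slowly, leaving more survivors, at about 10. I cannot assume that Serratia in larvae does the same, but I should look before discarding genes.

Does the slow-killing control cover me? No. An assay can detect that strain while missing one whose defect appears only with a smaller inoculum.

The fly doses are no guide here, so I will first dilute the parent until a few larvae survive. Then I will compare all strains at that dose and the usual one, with same-day injections, plate counts to confirm matching inocula, buffer controls, frequent scoring and log-rank tests. If the parent still kills everything, I go lower. Any new difference gets repeated at matched counts and complemented before I assign it to a gene.

I will order enough for the titration plus two doses, at 60 larvae per group.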